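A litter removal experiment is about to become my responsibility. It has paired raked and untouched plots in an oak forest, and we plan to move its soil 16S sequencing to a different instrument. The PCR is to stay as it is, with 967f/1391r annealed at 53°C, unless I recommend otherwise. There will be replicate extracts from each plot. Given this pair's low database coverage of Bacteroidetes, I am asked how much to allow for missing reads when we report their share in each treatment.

The request assumes a shortfall, but this pair at this temperature overrepresents forest soil Bacteroidetes relative to qPCR. The new instrument will be reading products of the same PCR, so I expect an excess there too. Database coverage tells me how many references pass a threshold, whereas our percentages depend on amplification relative to the whole sample.

I will add 341f/785r as a rival, since it does better in forest soil on coverage, richness and agreement with qPCR. Both pairs get a straight mismatch count and a PrimerProspector penalty: 0.40 for each non-3′ mismatch, 1.00 for each 3′ mismatch or non-3′ gap, 3.00 for each 3′ gap, and 3.00 more for a mismatch at the final position. Smaller penalties are better. I want both lists of predicted losses, because the gentler count can sit nearer to what gets sequenced.

Then I will run the same raked and untouched replicates with both pairs on the new instrument. Each extract also gets qPCR for Bacteroidetes, the dominant groups and other predicted losses. Totals will come from EUB338f/EUB518r and Bact1369f/Prok1492r, with plasmid curves covering 10³ to 10⁸ copies per μL. After dividing group copies by totals, I will check within each treatment for read shares that are too high or too low to be replicate noise.

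A discrepancy in a group we care about calls for a mock community in both assays. I would start by treating qPCR as the yardstick, but I would change my mind if it returned too few Bacteroidetes from the known mixture while the reads got them right. Then I would replace the qPCR primers. If the reads overshot and qPCR was accurate, the sequencing primers would go.

I will recommend no upward allowance, and a move to 341f/785r if the pilot shows it offers the better mix of qPCR agreement, richness at a common depth and few organelle reads.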